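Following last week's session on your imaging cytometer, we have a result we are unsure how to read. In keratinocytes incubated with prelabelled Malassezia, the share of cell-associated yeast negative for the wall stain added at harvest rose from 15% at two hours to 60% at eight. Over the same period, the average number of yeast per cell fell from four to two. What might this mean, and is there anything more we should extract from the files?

My best bet is that surface yeast are detaching, with a smaller contribution from real uptake or weaker staining. Your figures give 0.6 stain-negative yeast per cell at two hours and 1.2 at eight, while stain-positive yeast fall from 3.4 to 0.8. The percentage quadrupled, but apparent internalization only doubled. If you washed off unbound yeast early, that loss is unsurprising.

From the existing files, I would extract the following:

1. Count positive and negative yeast per cell in each replicate, and report these with the fraction of cells containing any negative yeast.
2. Compare cell counts, morphology and burden distributions, including gated-out events. Losing heavily loaded keratinocytes would also lower the average.
3. Check prelabel intensity and spot size. Fading, digestion or merged clusters cause undercounting, and new buds may carry little label.
4. Inspect wall-stain histograms and about 100 negative objects. A distinct negative population within cell outlines supports uptake, whereas general dimming suggests poorer staining. Yeast lying on top can also look internal in a single plane.
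5. Examine any free yeast at eight hours. They should still stain brightly.

Next time, include yeast incubated in keratinocyte-conditioned medium to check staining, count yeast in the medium and washes, and confirm a subset at both times by confocal stacks with a membrane marker. Aspergillus conidia can stain weakly with calcofluor while still outside epithelial cells. Malassezia may differ, so check in those stacks that surface yeast stay bright. Keep washing and harvesting identical, since both can strip surface yeast.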